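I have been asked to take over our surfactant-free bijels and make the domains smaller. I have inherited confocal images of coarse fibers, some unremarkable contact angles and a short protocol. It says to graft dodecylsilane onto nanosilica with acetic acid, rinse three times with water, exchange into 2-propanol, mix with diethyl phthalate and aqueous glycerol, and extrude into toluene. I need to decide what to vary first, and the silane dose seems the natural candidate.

Images like these arise when alcohol leaves the precursor, the liquids separate and particles jam at the interface. The domain size therefore reflects the state of the particles, including the charge they bring from their last aqueous dispersion. After only three rinses, ours probably left the water near pH 3. Varying silane alone would keep every batch there.

My instinct says that weakly charged particles should adsorb sooner and lock in smaller domains. In this system, however, the more ionized ones give domains about a tenth the size. Our contact angles cannot reassure me, since they respond only slightly to pH.

I will measure the rinsed dispersion, keep one portion unchanged and take others to pH 7 and 8 with 0.1 M NaOH, staying well below 10 to avoid dissolving silica. Only then will I exchange each twice into 2-propanol. I will look for slightly more negative mobility without aggregation and compare pores across whole fibers. Since the mechanism is unsettled, I will repeat that comparison whenever I change coverage or liquids.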